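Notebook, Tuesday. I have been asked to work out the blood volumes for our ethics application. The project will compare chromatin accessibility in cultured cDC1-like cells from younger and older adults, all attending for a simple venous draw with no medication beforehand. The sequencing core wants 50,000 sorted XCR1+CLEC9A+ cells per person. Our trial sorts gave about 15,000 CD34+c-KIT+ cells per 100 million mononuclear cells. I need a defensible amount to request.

First I must base the estimate on progenitors plated directly onto human marrow mesenchymal stromal cells (MSCs) with OP9-hDLL1. Our volunteers are non-mobilized, so the familiar cytokine pre-expansion could produce nothing extra. OP9-only stroma could leave me a tenth as many live cells, with proportionally fewer cDC1-like ones, making the blood request unworkable.

My pilot wells will hold 2,250 MSCs given 16 Gy and 750 OP9-hDLL1 given 30 Gy, with 1,000 progenitors added a day later. I will supplement serum-containing IMDM with FLT3L at 100, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5 ng/mL. I will exchange half weekly and sample across days 14–21. Not every lab sees this benefit, so I will check it against OP9/OP9-hDLL1, using both age groups.

Total growth should be near 100-fold, but only a subset will meet my gate. Progenitors required equal 50,000 ÷ (gated yield per progenitor × sort recovery). If those proved to be 10 and 0.5, I would need 10,000 progenitors, or about 67 million mononuclear cells. Our measured mononuclear count per milliliter then gives the volume.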